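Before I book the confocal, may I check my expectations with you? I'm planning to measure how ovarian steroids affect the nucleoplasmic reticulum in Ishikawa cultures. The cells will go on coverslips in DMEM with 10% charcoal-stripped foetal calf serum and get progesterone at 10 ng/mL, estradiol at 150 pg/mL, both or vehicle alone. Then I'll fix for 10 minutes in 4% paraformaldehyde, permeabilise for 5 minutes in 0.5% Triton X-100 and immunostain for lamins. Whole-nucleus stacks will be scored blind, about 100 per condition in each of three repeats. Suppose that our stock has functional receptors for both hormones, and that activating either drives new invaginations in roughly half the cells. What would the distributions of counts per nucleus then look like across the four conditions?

Untreated nuclei usually have some invaginations, so you'll be adding to a low, variable baseline. Could stripped serum make the response peculiar to that medium? Stripping removes other small lipophilic molecules along with steroids, but all four arms share that background, and you're restoring physiological doses, roughly 32 nM progesterone and 0.55 nM estradiol. Ordinary serum might raise the baseline and narrow the gap, but that doesn't alter this comparison.

If half the cells respond, each treated culture is a mixture of unchanged and increased counts. With both hormones, the responding fraction would stay near half if the same cells respond to each, or reach about three quarters if they respond independently.

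So expect vehicle to cluster at low counts with a short right tail. Estradiol and progesterone should each give a higher mean and a broader distribution, with about half the nuclei resembling vehicle and the rest forming a shoulder or long tail, not necessarily a separate peak. The combination should look similar or sit somewhat further right.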